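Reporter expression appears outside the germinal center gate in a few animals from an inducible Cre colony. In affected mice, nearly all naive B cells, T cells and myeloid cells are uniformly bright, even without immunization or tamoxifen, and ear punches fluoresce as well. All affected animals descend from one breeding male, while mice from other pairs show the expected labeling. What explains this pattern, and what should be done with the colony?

This is almost certainly germline recombination of the reporter. The stop cassette was deleted in that male's germline, or an ancestor's, so offspring inheriting the allele express it everywhere, independently of Cre. Leaky CreER activity or earlier tamoxifen exposure can cause this, whereas somatic leak would give patchy labeling.

1. Retire the male and check his ear or blood. Uniform fluorescence suggests he inherited the deleted allele, so check his parents and siblings too. A negative result does not clear his sperm.
2. Screen his mates and all descendants by ear fluorescence or blood flow cytometry before tamoxifen. Bright Cre-negative animals clinch the diagnosis, as does PCR across the stop cassette showing deletion. Routine reporter genotyping usually misses it.
3. Remove affected mice from breeding and fate-mapping experiments, because the deletion is permanent. Nonfluorescent littermates with an intact reporter are usable.
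4. Rebuild from the unaffected pairs, and never breed tamoxifen-treated mice or expose breeders to their bedding. If it recurs, keep the Cre and reporter lines separate and cross them only for experimental animals.
5. Review earlier data from this family, excluding mice with uniformly labeled naive B cells or myeloid cells.

The rest of the colony should be fine. From now on, check each ear punch for fluorescence before digesting it for genotyping, which catches new cases in seconds.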